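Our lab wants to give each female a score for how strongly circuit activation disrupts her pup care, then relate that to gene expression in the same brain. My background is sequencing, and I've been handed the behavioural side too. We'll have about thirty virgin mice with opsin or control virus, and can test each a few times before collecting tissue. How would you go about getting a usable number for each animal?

I'd test with laser on, off, then on, and score the drop between the last two sessions relative to controls. Avoid baselines or screening for retrievers, because one unstimulated first encounter can establish parenting that stimulation no longer overrides, making susceptible mice look resistant. This may depend on the circuit, so pilot both orders if you can.

1. Allocate about 20 mice to opsin and 10 to control, since your correlation depends on the opsin group. Keep them pup-naive and habituate them to the tether.
2. Run the three tests on consecutive days, each lasting five minutes from first snout contact, with two pups aged one to four days and identical light for everyone.
3. Score videos blind in BORIS for fraction of pups retrieved and fraction of time in the nest with pups. Keep retrieval latency secondary, treating non-retrievers as censored. Stop for attacks and decide beforehand how to score them.
4. For each measure, calculate d = off minus second on. Correct for practice with z = (d − mean control d) / s, where s is the pooled within-group standard deviation of d. Average the two z values, so higher means more disruption.
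5. Collect tissue at a fixed delay, about 30 to 60 minutes for immediate early transcripts, balancing groups across processing batches.

This score is noisy and unvalidated. Before treating it as a trait, check that controls improve across days, and that scores vary more among opsin mice and agree with latency changes. Compare groups on the off day too, since lingering suppression would shrink scores.

Model expression against score within the opsin group, accounting for viral expression, fibre placement and locomotion. Twenty mice will reveal only strong associations.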